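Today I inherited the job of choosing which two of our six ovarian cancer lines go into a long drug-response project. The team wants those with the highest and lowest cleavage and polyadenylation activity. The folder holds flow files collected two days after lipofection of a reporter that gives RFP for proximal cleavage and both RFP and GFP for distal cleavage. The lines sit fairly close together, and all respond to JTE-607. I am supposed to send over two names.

Two days after lipofection, nearly all of this signal comes from unintegrated plasmid. That can compress real differences between lines, so the apparent extremes may be the wrong pair on which to spend months. The JTE-607 response shows that inhibition is detectable in each line, but it does not validate the ranking. Nor is there a correction factor I can apply.

I will hold the names until I have repeated the measurement from the genome. I need a doxycycline-inducible piggyBac version with rtTA and a marker, and a matching control lacking the proximal site. Each line gets three independent transposase co-transfections per construct, followed by about two weeks of selection. Once unselected, no-transposase cultures stop lighting up on induction, I will induce everything together for 48 hours.

I will rank by median log2(RFP/GFP) in RFP-positive cells, less each line's control. The top and bottom lines become my candidates, provided their gap exceeds the scatter between pools. Because integration has been checked in so few lines, I will confirm the pair with an RT-qPCR panel of endogenous isoforms, including intronic ones.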